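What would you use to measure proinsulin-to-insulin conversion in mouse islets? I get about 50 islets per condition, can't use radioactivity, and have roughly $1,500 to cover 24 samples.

I'd run a rat/mouse proinsulin ELISA and a mouse insulin ELISA on the same islet extracts and report the molar ratio. Fifty islets is plenty, and 24 samples in duplicate fit on one plate of each with standards. Mercodia and ALPCO are the usual suppliers. Allow roughly $500 to $700 per plate, but get quotes, and check cross-reactivity with proinsulin and coverage of both mouse isoforms.

1. Let the islets recover overnight, then hand-pick size-matched groups. Keep glucose and timing consistent, since glucose strongly drives proinsulin synthesis.
2. After treatment, save the medium and wash the islets in cold PBS.
3. Add 100 to 200 µL of acid ethanol (about 0.18 M HCl in 75% ethanol), sonicate briefly, and extract overnight at 4 °C. Spin and freeze the supernatant in low-binding tubes.
4. Use spare strips to find the right dilutions before committing your samples. Expect tens of nanograms of insulin per islet, with proinsulin at a few percent of that. Try 1:1,000 and 1:10,000 for insulin, and 1:100 and 1:1,000 for proinsulin, in kit diluent.
5. Convert both results to molar units and calculate proinsulin / (proinsulin + insulin). Report both contents too, because insulin depletion alone raises this fraction. Treat each mouse or independent islet pool as one replicate.

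This gives you a steady-state measure of processing, which also reflects synthesis and secretion. If you need kinetics, block synthesis with cycloheximide and follow proinsulin loss at 0, 30, 60 and 120 minutes. That multiplies your sample count, and degradation and secretion also contribute to the loss, so reserve it for your key comparison.

If the kits exceed your budget, run 10 to 20 islets per lane on a Tris-tricine western, using a 0.2 µm membrane and an antibody that recognizes both forms. It is cheaper and adequate for large changes, but only semiquantitative because the two forms transfer and bind antibody differently.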